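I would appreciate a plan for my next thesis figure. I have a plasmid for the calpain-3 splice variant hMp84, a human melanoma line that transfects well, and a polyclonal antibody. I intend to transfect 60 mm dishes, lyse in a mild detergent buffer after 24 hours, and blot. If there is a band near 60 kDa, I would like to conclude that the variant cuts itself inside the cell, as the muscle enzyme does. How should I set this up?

Your figure needs an inactive version of hMp84 beside the wild type. Muscle calpain-3 does autolyze rapidly, but in A375 and HT-144 melanoma cells, overexpressed hMp84 and its active-site mutant give comparable full-length protein and similar fragments at 24 hours. Other proteases probably make most of them. Whichever line you use, a 60 kDa band alone will not establish your conclusion.

1. Make C42S in your hMp84 plasmid and verify it by sequencing. Replacing the catalytic cysteine with serine abolishes activity while leaving cleavage sites available to other enzymes.
2. Transfect empty vector, wild type and C42S in parallel into the same line.
3. At 24 hours, collect floating and attached cells separately, and keep both. Wild type makes cells detach, whereas the mutant largely lacks that toxicity, so discarding the medium would bias the comparison.
4. Since you want to claim cleavage inside the cell, divide each sample between your mild buffer and hot SDS buffer. Cutting could also occur during non-denaturing extraction.
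5. Run the samples together on one gel, check loading, and compare the bands at about 84 and 60 kDa. Use the empty-vector lanes to identify background.
6. Treat fragments that vanish with hot SDS as extraction artifacts.
7. Compare the remaining fragments between constructs. Those present in C42S do not require hMp84's own active site. Fainter mutant bands, as occur in HT-144, leave room for some autolysis without demonstrating it. Bands found only in wild type depend on its activity, either directly or through the cell death it causes.

Build the figure around adjacent wild-type and C42S lanes. The likely result is a 60 kDa band in both, in which case write that it forms without hMp84's catalytic activity and leave self-cleavage out of the conclusion.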